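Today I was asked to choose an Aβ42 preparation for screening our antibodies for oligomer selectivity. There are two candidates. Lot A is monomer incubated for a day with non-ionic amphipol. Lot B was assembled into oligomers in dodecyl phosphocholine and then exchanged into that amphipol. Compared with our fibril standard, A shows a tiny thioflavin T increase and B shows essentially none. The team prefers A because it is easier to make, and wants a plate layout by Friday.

The screen can only establish selectivity if I know what is on the plate. If the antigen contains fibrils, I could label a fibril-binding antibody as an oligomer binder.

These readings cannot rule that out. Fluorescence requires both fibrils and access for the dye. Monomer incubated with this polymer can fibrillize extensively while staying dim, perhaps because polymer covers the binding sites. Oligomers trapped after assembly in detergent can stay fibril-free. My two similar readings could therefore describe opposite materials, and A is the doubtful one. That concern rests on limited, qualitative evidence, so I need to inspect our own lots.

First, I will prepare negative-stain electron microscopy grids of A, B and polymer-free peptide of the same age, old enough to have formed fibrils. I will start at about 15 μM, allow one minute of adsorption on glow-discharged carbon, and use 0.75% uranyl formate. Across several fields, I will compare fibril abundance and look for attached particles.

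Amphipol alone gets a grid as well, since empty particles and trapped oligomers can both appear as 5 nm spheres. I will not rely on the detergent stock as a visual reference, because staining dilutes detergent and may distort those oligomers.

Any lot with abundant fibrils is out, however dim it is. A lot without them still needs size exclusion chromatography and a limited proteolysis fingerprint before I call it oligomeric. If the team wants a figure, I will spin down aggregates and report 1 − (supernatant concentration / total concentration) as the sedimented fraction.

I will draft Friday's layout around B, conditional on those checks. Future lots should follow its order, with oligomers formed first, polymer added next, and detergent removed last with adsorbent beads. For now, both tubes will be labeled only as having low fluorescence.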